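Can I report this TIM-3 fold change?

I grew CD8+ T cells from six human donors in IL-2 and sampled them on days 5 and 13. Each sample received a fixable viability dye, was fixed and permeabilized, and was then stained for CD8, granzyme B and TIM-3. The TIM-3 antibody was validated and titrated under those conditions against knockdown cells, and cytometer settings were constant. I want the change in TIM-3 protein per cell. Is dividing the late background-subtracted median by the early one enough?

Yes, that is enough. These comparisons go wrong when only intact cells are stained, because late effectors can store much of their TIM-3 internally, letting surface signal drop even as total protein climbs. You permeabilized before adding the antibody, so it could reach the internal pool as well, and your signal already reflects the quantity you want. Calculate the late-to-early ratio within each donor as planned, show all six values, and label the result as the fold change in total TIM-3 staining.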